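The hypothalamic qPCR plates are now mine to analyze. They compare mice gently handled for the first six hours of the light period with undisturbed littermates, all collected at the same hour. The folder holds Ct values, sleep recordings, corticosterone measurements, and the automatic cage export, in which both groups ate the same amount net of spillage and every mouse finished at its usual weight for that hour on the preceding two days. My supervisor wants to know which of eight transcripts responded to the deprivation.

The hypothalamus senses energy state, so my first thought is whether these groups differed in more than sleep. That becomes a problem when mice kept awake run a deficit, sometimes losing around 5% of their weight beside a full hopper, or when they eat much more than controls. Weight loss would call for fasted sleepers or supplementation. Extra eating would call for matched intake or food removal in both groups. Labs see different things, so anyone running this has to look at their own animals.

The cage export answers it for ours. Equal intake alone would not have reassured me, but weight also held against each mouse's own baseline at the same time of day. Neither reason for a feeding control is present. I'll analyze the two groups as designed.

First, I'll use the sleep recordings to confirm that the handled mice stayed awake and the controls slept.

Second, I'll inspect the melt curves, negative controls, and agreement among technical replicates. I'll also check that amplification efficiencies are comparable and that the reference genes are stable across groups.

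Third, I'll average the technical replicates and subtract the mean reference Ct from each target Ct. That gives one ΔCt per gene per mouse, with the mouse as the unit of analysis.

Fourth, I'll compare ΔCt between groups, accounting for litter and plate where needed, and correct for testing eight transcripts.

Fifth, I'll calculate ΔΔCt as the deprived mean minus the control mean. Provided efficiencies are near 100%, I'll report fold change as 2^(−ΔΔCt), with confidence intervals.

Finally, I'll present corticosterone alongside expression, since handling stress is a standing limitation of this procedure. The methods will state that intake was equal and weight was stable. I can then describe the transcripts that differ as responses to sleep deprivation by gentle handling, without asking for any more mice.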